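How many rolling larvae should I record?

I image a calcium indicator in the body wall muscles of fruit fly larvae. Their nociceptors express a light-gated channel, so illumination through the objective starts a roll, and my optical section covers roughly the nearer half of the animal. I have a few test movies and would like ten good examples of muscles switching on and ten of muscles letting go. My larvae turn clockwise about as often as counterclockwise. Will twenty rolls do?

**Best answer:** Probably not. Twenty assumes that the two views are equally likely, but you should expect only three or four showing relaxation.

Larvae roll toward the side receiving nociceptive input. With light arriving through your objective, about 80% of rolls show the facing muscles contracting into the C-bend. Relaxation is then happening on the far side, outside your section. This holds for either rotation direction, so your even split of turns offers no reassurance.

For ten relaxing views, budget about sixty rolls. Alternatively, drive the downstream Goro command neurons, which can give both views, and run a pilot to learn their yield. Keep your present trigger for recruitment timing.

Label each movie for direction and, separately, for whether the facing muscles enter or leave the bend. Report those counts before discarding anything, analyze the two views apart, and take onsets only from contracting views.

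Stronger activation of the nearer nociceptors is the likely cause, though unproven. The ratio rests on limited evidence from second instars, so tally your first recordings before booking more microscope time.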